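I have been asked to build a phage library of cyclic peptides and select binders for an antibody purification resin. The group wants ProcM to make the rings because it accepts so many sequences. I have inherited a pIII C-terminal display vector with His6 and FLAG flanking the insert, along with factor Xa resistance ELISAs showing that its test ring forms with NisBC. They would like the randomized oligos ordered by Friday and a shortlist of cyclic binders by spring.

The natural first move is to change the leader, add ProcM and randomize the insert. But every library member would then inherit FLAG as part of its substrate sequence. ProcM can fail on a FLAG-bearing core that NisBC handles well, however promiscuous it is with natural peptides. I could spend months panning linear peptides and still recover binders, with nothing to warn me.

So the tags must be settled before the library. I will build the test ring behind the ProcA leader twice, once with the highly charged FLAG and once with the more neutral HA, keeping His6 in both. On phage, I will capture through one tag, detect the other, and calculate 100 times digested signal over mock-digested signal. Preparations lacking ProcM, and alanine replacements of each ring residue, will define background.

I expect to choose HA, but will randomize only a scaffold that clearly beats those controls. That expectation rests on one reporter design, so my own comparison decides. I will also confirm the rings in shortlisted binders by fragmentation.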